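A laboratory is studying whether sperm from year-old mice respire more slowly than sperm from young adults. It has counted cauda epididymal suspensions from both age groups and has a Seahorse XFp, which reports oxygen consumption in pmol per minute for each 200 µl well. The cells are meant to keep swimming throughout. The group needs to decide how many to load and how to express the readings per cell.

Both answers follow from how a reading arises. The probe descends, encloses 2 µl and records the oxygen decline there. If N sperm are spread evenly through 200 µl, it encloses N × 2/200 of them. When each consumes oxygen at rate q, the reported rate is R = q × N/100.

One million sperm, a reasonable load when attached to the bottom, therefore yields the signal of only 10,000 swimmers. Loading about 8 × 10⁶ puts 80,000 under the probe, enough to measure without attachment.

Such crowding might seem bound to cause hypoxia, but the enclosure is temporary. After each three-minute reading, two minutes of mixing and one of waiting restore oxygen, and basal rates hold for roughly 50 minutes. Verify that rebound in the raw traces, since evidence for this load is limited to one strain.

Finally, solve for q. Mix each well after the run and count 10 µl to obtain c, the sperm per µl. Then q = R/(c × 2 µl), whereas R/N would be about 100-fold too low. Settling would add uncounted cells to the chamber and inflate q.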